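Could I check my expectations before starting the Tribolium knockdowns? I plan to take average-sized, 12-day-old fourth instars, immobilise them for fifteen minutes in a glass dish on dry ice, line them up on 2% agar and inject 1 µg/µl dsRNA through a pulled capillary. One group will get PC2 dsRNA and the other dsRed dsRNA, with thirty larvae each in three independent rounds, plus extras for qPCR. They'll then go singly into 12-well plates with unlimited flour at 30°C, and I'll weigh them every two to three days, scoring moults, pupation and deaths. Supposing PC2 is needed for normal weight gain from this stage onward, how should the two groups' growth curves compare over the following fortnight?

If PC2 is needed for weight gain, I'd expect the knockdowns to fall behind dsRed within several days. But wait, fifteen minutes on dry ice? That sits at about −78°C, and the glass will cool far below freezing within minutes. Larvae weighing a milligram or so will follow it almost immediately, and Tribolium doesn't survive freezing. Sharing the treatment won't rescue the comparison, because the controls die too. Use ordinary wet ice, keep the dish dry, and confirm that a few mock-injected larvae recover and feed. Then you can look for slower gain in the PC2 group. As written, expect two groups of dead larvae and no growth curves to compare.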